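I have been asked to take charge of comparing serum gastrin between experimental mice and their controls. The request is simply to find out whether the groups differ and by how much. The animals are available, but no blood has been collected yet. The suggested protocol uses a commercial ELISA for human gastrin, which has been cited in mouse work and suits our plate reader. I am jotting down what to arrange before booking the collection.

The hardest outcome to defend would be "no difference", because an assay blind to mouse gastrin would give that too. Citations do not rule this out. The warning rests on a single kit, with the cause unresolved, so I should test ours directly.

Above all, I need several mice whose gastrin is known to be high, with matched normals. An established hypergastrinaemic line would do, as would sustained, strong proton pump inhibition with verified acid suppression. Spikes and dilutions stay in the plan, though both could pass without the antibody recognising mouse hormone.

I will match ages and fasting, ice the blood, separate it cold and keep spare serum at −80 °C. Before looking at study groups, I will exponentiate the difference between the controls' mean log concentrations, along with its Welch confidence limits. I want clear separation near the expected size, and high serum should track its dilutions down into the normal range.

Failed controls mean switching to a radioimmunoassay proven in mice. Without controls, even a narrow confidence interval would not let me exclude an effect.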